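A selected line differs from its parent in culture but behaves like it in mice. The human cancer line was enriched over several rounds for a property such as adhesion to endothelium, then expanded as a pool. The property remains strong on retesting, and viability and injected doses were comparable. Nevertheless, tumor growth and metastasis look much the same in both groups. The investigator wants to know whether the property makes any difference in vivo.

One possible cause is that the same kind of cell grew in both groups. Enrichment leaves parental-like cells behind, sometimes in large numbers despite a stable phenotype, and they can generate nearly all the tumor tissue. Adding more mice will not reveal this. The deciding check is whether the selected population's share changed between injection and harvest.

1. Establish a heritable marker. Examine parent and pool for DNA content by flow cytometry, and obtain copy-number profiles from separately sorted peaks, because unsorted material blurs mixtures. If there is no natural marker, consider repeating with characterized, barcoded clones.

2. Determine the proportions in the injected batch. Identify peaks by DNA index, which equals sample G1 position divided by diploid human lymphocyte G1 position. Remove doublets, and distinguish a near-tetraploid population from dividing parental cells by its own G2/M peak at twice its G1 signal. Differences within the coefficient of variation, roughly 2–4%, are uninterpretable.

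3. Obtain unfixed material from all tumors, recurrences and reachable metastases, and freeze some of each for DNA. Release nuclei from the rest by mincing in 0.1 M citric acid with 0.5% Tween-20. Filter at 50 µm and stain with DAPI.

4. Express each population as a percentage of human tumor nuclei, leaving out mouse stroma, which peaks below the lymphocyte standard. Compare every lesion with the inoculum.

5. Check an independent marker, since ploidy can shift. Finding an amplification specific to parental-like cells makes their expansion likelier than chromosome loss in selected cells.

Ascribe the lesions only to cells detected there. If suitable samples were not kept, state that the pool formed tumors whose cells of origin are undetermined.

Evidence on how often such takeover happens is thin, and depletion in one host does not show that the trait generally hinders tumor formation. Check your own population by isolating it, confirming its trait, and injecting it alone.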